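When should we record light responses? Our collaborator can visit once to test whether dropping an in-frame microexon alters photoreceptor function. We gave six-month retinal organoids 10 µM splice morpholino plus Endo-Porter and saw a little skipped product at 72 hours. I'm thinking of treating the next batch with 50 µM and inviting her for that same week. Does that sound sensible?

Invite her for week four, and give 10 µM weekly until then, alongside a matched control oligo. Skipping in mature organoids can develop slowly, so your weak band is no reason to escalate. After a month, expect very roughly a third of transcripts skipped from one treatment, or upwards of half from weekly treatments. Toxicity increases from around 25 µM, so poor responses at 50 µM could simply reflect sick cells. This timing isn't widely tested, so run RT-PCR on spare organoids along the way, and add time or doses if it lags.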